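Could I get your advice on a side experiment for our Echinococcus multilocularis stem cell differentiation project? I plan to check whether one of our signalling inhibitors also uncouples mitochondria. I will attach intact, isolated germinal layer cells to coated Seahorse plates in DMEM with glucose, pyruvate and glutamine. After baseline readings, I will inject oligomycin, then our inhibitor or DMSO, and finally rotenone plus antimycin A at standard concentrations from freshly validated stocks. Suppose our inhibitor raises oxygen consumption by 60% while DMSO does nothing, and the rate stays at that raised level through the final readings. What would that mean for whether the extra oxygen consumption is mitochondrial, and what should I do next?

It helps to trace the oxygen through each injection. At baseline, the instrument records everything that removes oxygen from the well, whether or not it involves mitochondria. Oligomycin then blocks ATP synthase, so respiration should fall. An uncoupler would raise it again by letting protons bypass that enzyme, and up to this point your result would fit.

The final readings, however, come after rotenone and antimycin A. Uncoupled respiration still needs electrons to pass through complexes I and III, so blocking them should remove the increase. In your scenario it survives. Do we know that these blockers actually stop respiration in these cells? Validating the stocks shows that the chemicals are active, but not that they reach and inhibit their targets in an intact tapeworm cell. If they do not, a true uncoupler and a non-mitochondrial reaction would leave the same trace.

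Which applies cannot be worked out from the design. It has been found experimentally that intact germinal layer cells can ignore rotenone plus antimycin A while still responding to uncouplers. The evidence is thin and the cause unknown. Giving the blockers to FCCP-stimulated cells would show whether yours behave that way. Meanwhile, subtracting the final rate could erase the very respiration you want to measure.

The extra consumption may well be mitochondrial, and its persistence should not count against uncoupling. Express it as the fractional rise over each well's rate just before your inhibitor, with no subtraction, and compare it with DMSO. Next, measure membrane potential with TMRE, including FCCP as a positive control. Lower fluorescence together with the higher oxygen consumption would support uncoupling.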